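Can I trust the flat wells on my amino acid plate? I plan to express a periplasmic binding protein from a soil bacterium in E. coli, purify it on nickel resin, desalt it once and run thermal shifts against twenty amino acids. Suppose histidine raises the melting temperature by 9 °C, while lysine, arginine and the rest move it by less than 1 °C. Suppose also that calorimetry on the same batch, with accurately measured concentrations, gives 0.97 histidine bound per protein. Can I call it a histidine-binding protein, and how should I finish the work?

The usual approach is to screen the protein as purified and read flat wells as a lack of binding. Its flaw appears when the whole plate is flat. A tight binder of a common metabolite can show no shift after ordinary purification, yet shift by about 10 °C after exhaustive dialysis. The evidence is thin, coming mainly from one arginine-binding protein, and the cause could be ligand carried over from the host or a contaminant such as imidazole. With a wholly flat plate, you would dialyse four times with strong agitation and screen again.

Your batch, however, responds clearly to histidine, and calorimetry confirms the binding at about one molecule per protein. Because your concentrations are accurate, that means nearly all the sites are available. Further dialysis would cost days and protein while adding little, so finish in the ordinary way.

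1. Keep using this batch in its present buffer.
2. If you want to cover relatives of histidine that were not on the plate, mix 20 µL of 20–40 µM protein with 2 µL of 5× SYPRO Orange and 2.5 µL of 10–20 mM compound. This gives about 1–2 mM compound in the well.
3. Include histidine and compound-free wells. Calculate each shift as the melting temperature with compound minus the melting temperature without it.
4. Follow up any shift above about 2 °C by isothermal titration calorimetry.
5. Titrate lysine and arginine too. Flat wells from a preparation that responds strongly to histidine suggest selectivity, and calorimetry can check that reading.
6. Take affinities from the titrations, because the size of a shift is a poor guide to how tightly a compound binds.

Report the protein as a histidine binder, and move on to the selectivity titrations with the preparation you have.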